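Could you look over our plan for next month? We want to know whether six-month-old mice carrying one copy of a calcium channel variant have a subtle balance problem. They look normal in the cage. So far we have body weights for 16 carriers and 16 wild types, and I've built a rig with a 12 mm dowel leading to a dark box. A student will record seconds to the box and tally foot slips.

Score every attempt as walked, crawled or failed before looking at seconds or slips. Film from the side, conceal the genotypes, and agree on definitions now. Walking means stepping on top with the abdomen raised, crawling means gripping the sides or dragging the abdomen, and failing means falling, jumping or needing rescue. A carrier that hugs the dowel may keep pace with wild types and might have fewer opportunities to slip.

Add 10, 8 and 6 mm dowels, piloting them with controls. Sometimes only the middle sizes separate genotypes, and sometimes only the thinnest does. Train for two days, then record three attempts per size, widest first.

Your main outcome is each animal's walks divided by all its attempts. At each size, compare the proportions of animals that mostly walked by Fisher's exact test, requiring p below 0.0125. Present times and slips separately for each style, check weight and hanging strength, and follow up with a ladder task.

Findings vary among laboratories, so check on a single dowel whether your crawlers actually keep pace.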